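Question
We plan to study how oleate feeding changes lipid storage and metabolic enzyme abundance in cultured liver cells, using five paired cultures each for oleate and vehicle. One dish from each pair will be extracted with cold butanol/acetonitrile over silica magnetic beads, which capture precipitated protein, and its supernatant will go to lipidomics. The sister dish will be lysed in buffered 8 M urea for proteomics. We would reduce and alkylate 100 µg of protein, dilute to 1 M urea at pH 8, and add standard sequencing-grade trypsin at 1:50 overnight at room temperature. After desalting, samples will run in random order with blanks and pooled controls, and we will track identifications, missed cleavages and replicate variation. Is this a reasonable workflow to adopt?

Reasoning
Let's start with the digestion, since that is where a urea protocol usually goes wrong. Trypsin would struggle in 8 M urea, but you dilute to 1 M, which it tolerates well, and pH 8 with a 1:50 ratio is ordinary. Room temperature slows it somewhat, but an overnight incubation compensates, and staying cool limits carbamylation from urea breakdown. Adding Lys-C might trim the missed cleavages, though I see no reason they would differ between treatments, and you are already tracking them.

Could the oleate itself bias protein recovery? Fed cells will carry more triglyceride, and urea may extract some droplet and membrane proteins incompletely. But your target is metabolic enzyme abundance, and concentrated urea recovers a broad range of those enzymes. With equal protein input and desalting afterwards, I would not expect the extra fat in cultured cells to distort that comparison much.

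On the lipid side, I would worry if the solvent were too polar to dissolve stored fat. Butanol is a good solvent for neutral lipids, though, and the beads are there to take out precipitated protein while the lipids stay in the supernatant you collect.

The more interesting question is whether you need the sister dish at all, because the protein on those beads could be digested directly. That would save cultures and give both measurements from the same cells, which would matter if material were scarce or you wanted to correlate small fluctuations between individual dishes. You are asking how oleate differs from vehicle in cultured cells, and matched sister dishes answer that. Switching would mean establishing a different digestion for little gain in the conclusion.

Finally, five replicates per condition could miss subtle enzyme changes, but should reveal lipid accumulation and the larger protein responses. Random run order, blanks and pooled controls already address drift and carryover.

None of these concerns holds up strongly enough to change anything. I am confident this is a reasonable workflow, and I would adopt it as written.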